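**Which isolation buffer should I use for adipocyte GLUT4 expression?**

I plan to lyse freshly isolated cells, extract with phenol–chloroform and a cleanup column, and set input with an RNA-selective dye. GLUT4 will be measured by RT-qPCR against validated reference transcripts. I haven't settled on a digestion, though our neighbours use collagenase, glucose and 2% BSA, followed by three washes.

**Best answer**

Fat fouling the extract is the usual fear, but your chloroform step removes it.

An additive that follows cells into the lysate raises another question, because it inflates any measurement that can't tell it from the sample. Similarly, infrared estimates of amide bonding run high when radicals deplete the same band, probably by gathering neutral molecules around them.

On adipocyte westerns, BSA outlasts washing, counts as cellular protein and can mimic GLUT4, so those digestions should omit it. But that requires a readout that responds to albumin. Your dye measures RNA and your primers amplify cDNA, so albumin contributes to neither target nor reference. Use your neighbours' recipe, BSA included, wash three times, and extract as normal.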